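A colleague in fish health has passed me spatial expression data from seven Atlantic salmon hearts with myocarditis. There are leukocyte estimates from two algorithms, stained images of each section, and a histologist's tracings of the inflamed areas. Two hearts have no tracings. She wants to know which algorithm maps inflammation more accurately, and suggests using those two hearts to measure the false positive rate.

Hand tracings can omit entire dense infiltrates, even where a section has no marks at all. Those two hearts are therefore unverified, and the better algorithm could appear to raise more false alarms. Before counting errors, I will pool both algorithms' untraced hotspots with equally many random spots and some traced ones. Another histologist will grade the crops for infiltration in random order, with identities and estimates hidden. Should hotspots grade above the random set and like traced tissue, I will suspect the tracings. Should they match the random set, I will suspect the algorithms.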